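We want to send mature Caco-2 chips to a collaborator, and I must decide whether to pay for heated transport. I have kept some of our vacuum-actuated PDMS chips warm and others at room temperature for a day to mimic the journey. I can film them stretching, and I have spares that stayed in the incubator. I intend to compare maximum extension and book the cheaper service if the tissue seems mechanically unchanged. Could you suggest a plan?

Comparing maximum extension is the natural choice, but it could approve a journey that ruins the tissue. PDMS dominates stiffness, so intact and damaged cultures can extend equally. Base your decision on recoil, which healthy mature epithelium can prolong by something like half.

1. Start with incubator spares. Reports from different labs conflict, so establish that removing cells speeds recovery in your design. If it doesn't, examine maturity and venting speed before trusting this test.
2. Verify that plateau strain scales linearly with vacuum. Release each chip abruptly from about 10% stretch, recording at least five seconds at ten or more frames per second.
3. Fit strain after any initial jump to ε(t) = ε_rest + A·exp(−t/τ), averaging τ over several releases.
4. Trypsinize for roughly an hour, confirm that the membrane is bare and repeat with identical pneumatics.
5. Compare τ_seeded − τ_stripped across the three groups.

Book unheated transport only if that difference matches the incubator controls, with scatter small enough to reveal a loss, and junction images from companion chips agree.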